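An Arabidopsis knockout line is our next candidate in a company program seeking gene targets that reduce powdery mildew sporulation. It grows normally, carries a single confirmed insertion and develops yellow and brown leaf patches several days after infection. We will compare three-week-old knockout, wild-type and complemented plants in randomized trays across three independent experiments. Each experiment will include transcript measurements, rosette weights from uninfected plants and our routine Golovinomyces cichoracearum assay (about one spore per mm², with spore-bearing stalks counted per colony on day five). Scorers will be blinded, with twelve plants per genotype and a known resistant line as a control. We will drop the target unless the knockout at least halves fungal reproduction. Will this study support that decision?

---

The yellow and brown patches suggest that this knockout responds to mildew with delayed cell death, so any resistance may begin only after colonies are established. That matters because stalks first appear around day four or five, and each then produces spores for days afterward.

Replication looks adequate. If counts vary by 40% between plants, twelve plants give a standard error near 12% per genotype, and three experiments should readily reveal a halving. An unrelated mutation is covered by complementation, while normal growth and the rosette weights leave little room for general sickliness to mislead us.

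Timing is harder to dismiss. Suppose, for illustration, that a wild-type colony has 20 stalks on day five and 200 on day nine, while a knockout colony reaches 18 and then stalls at 40 as the tissue beneath it dies. We would record a 10% reduction and discard a line that later achieves 80%. Our count covers only the very start of reproduction, possibly before the patches have had any effect.

The sparse inoculum could push the same way. At one spore per mm², colonies start about a millimeter apart, and each initially feeds on just a few of the hundreds of epidermal cells in that area. That makes them easy to count, but if the patches depend on defense signals accumulating from many infection sites, the response will be weaker or later than under heavy infection. The resistant control would not expose this if its resistance acts early. The patches might also be mere damage, but a negative result on day five cannot distinguish that from late protection.

As designed, the study could justify keeping the target but not dropping it. We can be fairly confident that the risk of a false rejection is substantial. We should add a heavily inoculated set of the same genotypes and apply the halving rule to spores washed off around day ten, expressed per leaf area because dying tissue loses weight.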